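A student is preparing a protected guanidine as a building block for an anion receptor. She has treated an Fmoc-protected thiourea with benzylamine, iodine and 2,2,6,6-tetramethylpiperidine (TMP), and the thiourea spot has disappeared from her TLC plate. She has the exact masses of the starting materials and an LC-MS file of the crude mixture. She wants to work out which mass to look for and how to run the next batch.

The expected mass follows from two events. First, iodine and base remove the elements of hydrogen sulfide from a thiourea of mass T, leaving a carbodiimide at T − 33.99 Da. Second, a nucleophile of mass N adds without losing anything, giving T + N − 33.99.

Benzylamine weighs 107.07 Da, so the desired guanidine is T + 73.08. Water weighs 18.01 Da, so the urea is T − 15.98. Add 1.01 to either value for the protonated ion.

Which product dominates depends on which nucleophile captures the carbodiimide fastest. With a secondary amine partner, such as a morpholino NH, even bulky TMP takes a substantial share, giving T + 107.16. One would then replace it with plenty of N-ethylmorpholine, which cannot form a stable guanidine. Benzylamine, however, is an unhindered primary amine and readily outcompetes TMP, so there is no reason to change bases.

She should extract the ion at T + 74.09, purify that product once it is confirmed, and make the next batch with iodine and TMP as before.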